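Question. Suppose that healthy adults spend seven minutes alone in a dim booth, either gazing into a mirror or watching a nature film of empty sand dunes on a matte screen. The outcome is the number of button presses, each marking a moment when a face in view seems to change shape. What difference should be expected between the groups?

Model answer. The baseline is an experience in itself, and an active baseline can cancel a real effect. Supposedly force-free versions of fluorescent tension sensors, for instance, can read as more stretched than working ones, possibly because their shape is altered.

Cancellation requires the control to produce the measured outcome. Solitary nature viewing in dim light does raise feelings of unreality in people with average or high trait dissociation, so reading an article appears the better control when those feelings are scored.

Here the outcome requires a visible face, and empty dunes on a matte screen supply none. Expect almost no presses with the film and more with the mirror, where facial distortions are common. Keep the film, compare the counts directly, and report the difference as facial illusions.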